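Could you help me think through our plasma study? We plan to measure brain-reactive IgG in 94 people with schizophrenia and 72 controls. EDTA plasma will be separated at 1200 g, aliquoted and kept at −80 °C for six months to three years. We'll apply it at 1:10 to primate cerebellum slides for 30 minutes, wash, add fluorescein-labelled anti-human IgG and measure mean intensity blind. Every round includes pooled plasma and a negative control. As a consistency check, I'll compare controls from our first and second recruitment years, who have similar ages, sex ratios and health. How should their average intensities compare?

The obvious expectation is that the two control groups will have about the same average intensity. They have similar ages, sex ratios and health, and their plasma goes through the same preparation and staining, so recruitment year gives no biological reason for a difference.

What could undo that is storage time, since the first year's samples will have spent roughly a year longer in the freezer. To lower their average, a meaningful fraction of the IgG would have to lose its binding activity during that extra year. To raise it, the samples would have to become appreciably concentrated or aggregated. Neither is likely here. IgG is a robust protein that keeps its reactivity for many years at −80 °C, so six months to three years is well within its useful life. Sealed tubes lose negligible water at that temperature, and aliquoting avoids repeated freezing and thawing. Any remaining storage effect should be much smaller than the differences between people or the ordinary variation between tissue sections.

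The staining itself will vary somewhat from round to round, but your pooled plasma lets you track and correct for that, and the negative control defines the background. Blind measurement keeps expectations from influencing the readings.

The two means will not be identical, of course. If your 72 controls divide about evenly, the standard error of the difference will be roughly a quarter of the between-person standard deviation. A gap of up to about half a standard deviation would therefore be compatible with chance, and a few brightly staining individuals could account for it, since some healthy people carry brain-reactive antibodies.

The straightforward expectation holds. First-year and second-year controls should show similar average intensities and broadly overlapping distributions, with no systematic loss of signal in the older samples.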